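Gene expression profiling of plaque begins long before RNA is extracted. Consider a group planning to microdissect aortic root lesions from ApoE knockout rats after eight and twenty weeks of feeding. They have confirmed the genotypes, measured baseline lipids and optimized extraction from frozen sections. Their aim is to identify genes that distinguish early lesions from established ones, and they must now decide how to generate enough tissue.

Most investigators would choose a Paigen diet of 21% fat, 1.25% cholesterol and 0.5% cholic acid, which wild-type rats withstand for months. Yet knockouts can all die unexpectedly within two weeks, seemingly of pulmonary edema, leaving neither time point.

Instead, age the animals on chow, which yields mild root lesions by six months old. If more tissue is essential, first confirm that a few closely watched knockouts survive at least four weeks on a less severe diet, and keep monitoring afterward. Outcomes differ among laboratories, so each colony needs its own check.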